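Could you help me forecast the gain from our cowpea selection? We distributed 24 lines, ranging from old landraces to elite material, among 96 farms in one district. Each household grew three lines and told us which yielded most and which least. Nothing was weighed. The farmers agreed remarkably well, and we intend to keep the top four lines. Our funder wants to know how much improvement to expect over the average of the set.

Hold the forecast until you have checked whether 12 farms per line can support an estimate of genetic standard deviation (SD). About 30 generally suffice when genetic SD is under twice the residual SD. Above that, you may need more than 100, and your farmers' close agreement suggests a wide spread.

Ranks reveal distance only when a poorer line occasionally beats a better one. Your best and worst lines will have few such reversals, so they get huge variances and almost no weight. Genetic SD and predicted gain then tend to be too small.

1. Fit a Thurstonian ranking model with normal errors, fixing residual variance at one and one line's mean at zero.
2. Invert the observed information matrix for the covariances of the means m. Obtain quasi-variances q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
3. Plot q against m. A U shape is expected, but soaring ends signal underestimation. List lines that always came first or last, since they have no finite estimate. Deleting them would also narrow the spread.
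4. Fit m = intercept + random line effect + error by restricted maximum likelihood (REML), with weights 1/q.
5. Compute heritability as H² = 1 − v/(2 × genetic variance), where v is the mean prediction error variance of differences between lines.
6. Simulate your allocation at the estimated SD and several larger values. Convert to ranks, repeat both fits, and record bias and failures. The replication guides rest on limited simulations and offer no general correction.
7. If recovery is good throughout, approximate gain as selection intensity × √H² × genetic SD, with intensity about 1.5 for four of 24. The answer is in residual SD units.

If recovery is poor, add farms before quoting a gain. You can probably still choose your four lines, because the order holds up much better than the spread.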